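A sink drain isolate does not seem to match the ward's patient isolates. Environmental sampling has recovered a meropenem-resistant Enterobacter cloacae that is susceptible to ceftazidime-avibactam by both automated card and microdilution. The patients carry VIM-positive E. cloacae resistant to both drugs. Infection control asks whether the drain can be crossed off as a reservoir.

Such profiles can arise from different mechanisms, but also from the same one. VIM requires zinc, and some strains making functional enzyme appear susceptible in the low-zinc media that either method may use. Keep the drain under suspicion and test its isolate for VIM, NDM and IMP by PCR or lateral flow. If a gene is detected, run carbapenem inactivation with and without EDTA before holding the medium responsible. Activity that EDTA blocks indicates a working metallo-β-lactamase, whereas absent activity calls for sequencing to look for a damaged gene.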